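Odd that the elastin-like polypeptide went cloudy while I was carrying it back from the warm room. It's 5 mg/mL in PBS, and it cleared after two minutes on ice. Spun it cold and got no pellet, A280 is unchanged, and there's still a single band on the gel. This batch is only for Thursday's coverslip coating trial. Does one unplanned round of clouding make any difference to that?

No, go ahead on Thursday. Elastin-like polypeptides reversibly separate into droplets above their transition temperature, and yours was presumably still warm enough to do so. They're routinely purified by repeating that cycle. Rapid clearing, no cold pellet and an unchanged A280 show that it went back into solution, and the gel shows it's intact.

For the trial, a little temperature control will help:

- Keep it at 4 °C until then, and mix gently before pipetting.
- Dilute in cold PBS and apply it while clear, since settling droplets can give a patchy coat.
- Use the same incubation and rinse temperatures for every coverslip. If your method deposits the protein by warming, rinse warm too, because cold buffer can redissolve the layer.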